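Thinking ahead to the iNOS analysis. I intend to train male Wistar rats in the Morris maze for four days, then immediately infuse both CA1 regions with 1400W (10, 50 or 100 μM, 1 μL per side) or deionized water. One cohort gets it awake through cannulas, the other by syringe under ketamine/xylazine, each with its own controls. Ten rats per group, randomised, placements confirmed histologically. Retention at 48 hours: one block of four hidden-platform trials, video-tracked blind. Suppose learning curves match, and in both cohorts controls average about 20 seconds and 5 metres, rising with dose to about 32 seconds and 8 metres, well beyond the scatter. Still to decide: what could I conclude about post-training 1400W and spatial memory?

Let's put time and distance side by side, because a rat can take longer simply by swimming badly. Controls cover 5 metres in 20 seconds, or 0.25 m/s. At the top dose we have 8 metres in 32 seconds, again 0.25 m/s. For slowing to explain the latency, speed would have to fall to about 0.16 m/s over an unchanged path. Instead, the rats swim just as fast and travel 60% farther, two days after a small local infusion. We can set a motor explanation aside.

Next we ask whether the delivery could be responsible. Deionized water is hypotonic, needles injure tissue, and ketamine can itself affect consolidation. But each cohort's controls share those exposures, and even 100 μM drug adds almost nothing to the osmolarity. To mislead us, the procedure would have to do more harm as the dose rises, and do so similarly in awake and anaesthetised animals. That is unlikely. Matched learning curves and dosing after training also exclude a difference in initial acquisition.

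Finally, what does our test measure? With the platform present, the later trials include some relearning, so the block average mixes remembering with refreshing the memory. Still, these rats have had four days of training, and four trials offer limited new learning, so poorer retention is the more natural reading. We can look at the first trial separately, where a retention deficit should already show.

We could therefore conclude that post-training 1400W in CA1 dose-dependently impairs 48-hour retention of the spatial task, under both delivery conditions and without slowing swimming. Given the drug's selectivity, that supports a contribution of hippocampal iNOS to spatial memory. The timing fits an effect on consolidation, although this design doesn't separate that from a lasting effect on retrieval, and the enzyme assignment remains a pharmacological inference.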